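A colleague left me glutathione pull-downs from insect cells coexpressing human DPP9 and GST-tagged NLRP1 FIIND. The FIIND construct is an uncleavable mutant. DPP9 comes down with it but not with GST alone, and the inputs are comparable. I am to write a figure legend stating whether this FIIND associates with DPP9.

Such bands arise when DPP9 docks on a complete FIIND, cleaved or not. They mislead when someone claims a ternary complex, because cleaved FIIND retains its UPA, and free UPA must then be expressed separately. Our construct cannot cleave, and my question concerns only pairwise association, so no extra UPA is needed. I will read the pull-down normally and write that the mutant associates with DPP9. Findings on this system vary between labs, so I will confirm the band with a routine repeat.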